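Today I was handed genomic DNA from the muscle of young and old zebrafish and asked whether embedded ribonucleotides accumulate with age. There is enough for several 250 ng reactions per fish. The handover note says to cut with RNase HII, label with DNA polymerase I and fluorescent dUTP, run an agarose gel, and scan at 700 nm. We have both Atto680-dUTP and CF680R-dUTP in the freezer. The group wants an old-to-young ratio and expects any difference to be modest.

I must put every stopped reaction through a P30 gel-filtration spin column before loading it. The resin will trap small molecules and let my DNA pass. I would have trusted the gel to remove unused dye, but these stocks can contain fluorescent impurities that sit right on the genomic band. They would add signal to both age groups and push a modest ratio toward one. Calibrating against dye would not rescue it, and any unpurified reading would only set a ceiling on incorporation.

At 250 ng, I am within the 100–500 ng range for Atto680-dUTP. I will save the much brighter CF680R-dUTP for samples under 100 ng. Cleanup seems consistently necessary for CF680R and batch-dependent for Atto680, but the evidence is thin, so I need to test our tube.

That means two controls with the full dose of dye. Leaving out DNA will show whether anything reaches the genomic position on its own. Leaving out polymerase will also show anything clinging to DNA. I will run each with and without the column, and repurify if the cleaned versions are not close to blank. I could skip columns later only if the uncleaned controls were negligible next to my dimmest fish sample. A new batch will need a new test.

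For each fish, I will digest and label in a single tube and prepare a partner tube without RNase HII. Column recovery can vary, so I will measure DNA afterward. Using dye standards in the same gel, I will calculate:

Dye per µg = (sample intensity − no-polymerase intensity) / (calibration slope × µg of DNA in the band).

Subtracting the partner's value removes nicks that were already present, which might themselves differ with age.

I will also blend my most lesion-rich DNA with young control DNA in several proportions, holding the total at 250 ng, to check linearity. Since the polymerase can add multiple labels at a nick and I have no standard of known nick density, I will report only relative levels.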